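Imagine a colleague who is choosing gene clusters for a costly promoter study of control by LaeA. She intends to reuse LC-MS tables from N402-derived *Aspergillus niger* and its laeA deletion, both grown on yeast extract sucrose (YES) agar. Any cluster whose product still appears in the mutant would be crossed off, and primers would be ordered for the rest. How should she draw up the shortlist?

Compare the strains on Czapek yeast autolysate (CYA) agar before crossing anything off. In this lineage, the mutant makes little or no asperrubrol, atromentin or JBIR86 on CYA but still makes all three on YES, so her filter would discard relevant clusters. Keep the YES tables for compounds made only there, add liquid nitrate minimal medium if possible, and calculate mutant-to-parent ratios separately for each. The CYA losses might be indirect effects of pH, so measure it and retest with buffer if the strains differ. Shortlist clusters whose products reproducibly fall or rise on any medium.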